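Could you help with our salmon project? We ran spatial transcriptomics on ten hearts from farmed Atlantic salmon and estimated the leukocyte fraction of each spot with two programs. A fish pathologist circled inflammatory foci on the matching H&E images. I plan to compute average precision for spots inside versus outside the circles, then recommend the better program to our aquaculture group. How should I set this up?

Check the tissue outside the circles first. A pathologist can pass over an entire dense focus, and a program that detects it is then charged with false positives. With half the inflamed spots circled, even a perfect program would get an average precision of only about 0.5.

For each heart, including any without circles, take uncircled spots whose estimate exceeds that section's upper quartile plus 1.5 interquartile ranges. Combine both programs' selections. Add the same number of random other spots and some circled ones.

Ask another fish pathologist to rate shuffled, spot-sized crops as 1, 2 or 3 for low, middle or high infiltration, without seeing groups or estimates. Use a one-sided rank-sum test to ask whether your selections exceed the random spots. If they do, and resemble circled tissue, foci were probably missed. If they resemble random tissue, suspect the programs.

Finally, score with the original labels, with reviewed spots corrected using a grade cutoff fixed beforehand, and with disputed spots removed. Recommend a program only if it leads all three times.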